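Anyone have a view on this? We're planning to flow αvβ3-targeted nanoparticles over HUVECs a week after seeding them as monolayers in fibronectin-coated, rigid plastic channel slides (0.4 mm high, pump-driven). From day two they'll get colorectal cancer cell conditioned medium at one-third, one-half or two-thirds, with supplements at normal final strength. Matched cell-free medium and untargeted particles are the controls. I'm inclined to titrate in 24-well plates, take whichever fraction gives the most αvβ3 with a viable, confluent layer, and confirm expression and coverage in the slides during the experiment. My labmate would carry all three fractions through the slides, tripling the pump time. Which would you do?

The tumour-derived factors start out the same in either format, and with supplements at normal strength, raising the fraction won't dilute your added growth factors. Two-thirds could still bring enough spent medium to harm the cells, but your viability and confluence requirement screens for that.

On the way to the cells, those factors could be lost to surfaces or used up. Rigid plastic avoids the bulk absorption you might worry about with PDMS, and protein in the medium should limit adsorption to walls and tubing. A 0.4 mm channel holds only 40 microlitres per square centimetre, much less than a well, so depletion would be a concern if it sat unfed. With a pump replenishing it, though, the cells should see roughly the concentration you supply.

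The cells then turn that stimulus into αvβ3, and here the formats can differ, because shear affects integrin expression and distribution. The best fraction in wells might therefore be second best under flow. But you need an intact layer with enough target to test your particles, and narrowly missing the optimum costs little. The failures that would matter are weak expression or cells detaching over the week, and you already plan to look for both in the slides.

Some of the integrin will sit underneath the cells, bound to fibronectin and out of the particles' reach. That risk applies at all three fractions, so running them all is no reliable remedy. The particles themselves could stick nonspecifically or lodge on exposed matrix, which your untargeted particles and coverage assessment address. The matched cell-free medium then shows how much of the binding depends on tumour conditioning.

Your labmate's design would give you binding across three conditioning strengths, which would be worth having if that relationship were your question. For choosing one working condition, it triples the pump time to refine a choice that only needs to be good enough. I'd titrate in the 24-well plates and take one fraction into the slides, with the confirmation you have already planned.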